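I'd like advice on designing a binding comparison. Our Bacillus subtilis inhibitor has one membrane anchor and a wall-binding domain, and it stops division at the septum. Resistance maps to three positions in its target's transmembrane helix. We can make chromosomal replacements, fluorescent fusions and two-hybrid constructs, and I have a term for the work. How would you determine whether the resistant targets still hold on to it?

You are asking about a contact that matters at one spot in the cell, and it is tempting to measure it with whole proteins expressed elsewhere. Such measurements can look normal when recruitment to that spot has all but vanished. Extra contacts or overexpression might be responsible, but the cause is unknown and the evidence comes from a single pair. For you, the danger is an unchanged two-hybrid colour that understates the defect and makes the targets seem hyperactive.

Helix substitutions can abolish recruitment while sparing that full-length signal, so begin with chromosomal replacements. Image the fluorescent inhibitor with an independent division marker and count the share of rings that contain it. Confirm comparable amounts of intact fusion. If it is rapidly degraded, delete the responsible protease in every strain being compared.

Then use truncations and swaps to find what is sufficient for localization. The anchor alone may reach the septum faintly while inhibiting nothing, and that would still make it the right probe. If it is stable and localizes, test it against each target by two-hybrid, with full-length inhibitor alongside. Confirm any reduction by co-immunoprecipitation from Bacillus, normalizing recovery to wild type across biological replicates.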